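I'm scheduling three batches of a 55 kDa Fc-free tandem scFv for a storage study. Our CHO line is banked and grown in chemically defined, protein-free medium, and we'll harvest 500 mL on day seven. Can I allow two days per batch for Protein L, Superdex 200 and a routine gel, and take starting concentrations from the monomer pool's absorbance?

You would be crediting a whole peak to one protein, which overestimates it whenever something of similar size survives capture. That can happen with bovine plasma. Protein L, though listed as not binding bovine immunoglobulin, can yield IgG, albumin–product complexes and 50 kDa kappa chains that accompany the monomer. There, an Fc-free fragment is run through Protein G to strip out IgG, and the fractions are screened for the rest.

Those contaminants come from the animal's blood, and your cells are never given serum. Protein G is unnecessary for such cultures. Keep the two-day schedule: capture and neutralise on the first day, then size, run your usual gel and measure absorbance on the second.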